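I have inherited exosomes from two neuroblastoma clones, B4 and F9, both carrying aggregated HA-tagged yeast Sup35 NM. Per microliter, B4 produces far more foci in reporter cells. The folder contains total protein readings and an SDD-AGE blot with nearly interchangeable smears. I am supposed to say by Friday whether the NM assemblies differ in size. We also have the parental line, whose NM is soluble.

A quick report of "no difference" would mistake the SDS-resistant polymers for the whole cargo. SDD-AGE loses detergent-sensitive assemblies and barely separates small ones, so B4 could be full of dimers and trimers without my seeing them. I need to cross-link while the vesicles are intact.

First I'll resuspend them in PBS, since Tris would consume the reagent. I'll match samples by NM immunoblot, because NM's share of total protein can vary severalfold.

Each 10 µL sample gets 5 µL of fresh 0.015% glutaraldehyde, for 0.005% final, and 15 minutes at 37°C. I'll stop the reaction with 1 µL of 1 M Tris-HCl, pH 8, and only then denature in SDS sample buffer. Next come a 4–12% Bis-Tris gel, wet transfer to PVDF, and anti-HA detection. I must keep the gel top, where large multimers stay.

The parental line has to supply both lysate and exosomes for identical treatment. Its lysate should show no multimers, but its exosomes may smear, perhaps from tight packing. Without that lane I could call soluble cargo aggregated.

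I also want untreated aliquots to check loading, a vesicle marker, and an aliquot sonicated before cross-linking. Bands that persist would argue against a confinement artifact. I'll cross-link donor lysates too, at 10 µg total protein, although they can match even when vesicles differ.

Dividing each band's apparent mass by the monomer's will estimate subunit number. Across independent preparations, I'll compare the fractions of lane signal in monomer, discrete oligomers, and larger material. These are relative patterns: partial linking understates size, partners can shift bands, and long polymers stay unresolved. The existing blot remains my evidence of SDS resistance.

Evidence that small oligomers cause better seeding is thin. B4 might simply shed more vesicles, so I'll count particles and compare activity at equal numbers.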